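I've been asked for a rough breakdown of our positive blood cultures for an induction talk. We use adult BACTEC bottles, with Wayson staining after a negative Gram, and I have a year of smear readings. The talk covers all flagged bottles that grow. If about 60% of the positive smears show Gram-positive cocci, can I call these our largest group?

Both readings rely on microscopy, so they could overlook the same things, much as repeated antibody-based maps of proteins on DNA tend to skip the same sites. Among bottles blank on both stains, this matters greatly: yeasts can be about half of what grows, and the everyday mix is a poor guide.

That distortion needs me to be looking at the leftovers, or the leftovers to be numerous. My subject is all positive bottles, and in this system the stains reveal over 99% of isolates. These are the conditions in which smears describe the population well. I'll tally them as usual and, if the figure is 60%, call Gram-positive cocci our largest group.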